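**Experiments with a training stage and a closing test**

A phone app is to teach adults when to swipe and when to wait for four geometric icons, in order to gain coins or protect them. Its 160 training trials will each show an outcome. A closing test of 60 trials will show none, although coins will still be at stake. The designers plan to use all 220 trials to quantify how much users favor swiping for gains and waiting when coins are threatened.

Score training and test apart. For each, plot the four accuracies and calculate this preference, Pavlovian bias, as (swipe-to-gain − swipe-to-protect) + (wait-to-protect − wait-to-gain).

In healthy young adults learning faces in alternating blocks, the score is roughly 1.4 times as large when feedback is absent. That result may not extend to icons or a single closing test, but if it does, combining stages would overstate the bias under feedback. Since the test always comes last, a difference cannot be credited to feedback alone. Report both scores, and use the training score for comparisons with feedback-only tasks.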